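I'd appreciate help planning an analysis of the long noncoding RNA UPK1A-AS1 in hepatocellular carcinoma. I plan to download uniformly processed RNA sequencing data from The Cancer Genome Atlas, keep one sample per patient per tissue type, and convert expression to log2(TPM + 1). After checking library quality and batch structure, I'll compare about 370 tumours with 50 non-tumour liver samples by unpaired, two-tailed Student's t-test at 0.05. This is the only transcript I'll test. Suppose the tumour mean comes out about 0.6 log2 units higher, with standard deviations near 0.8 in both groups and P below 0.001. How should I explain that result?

Let's first ask whether 370 against 50 could manufacture the difference. Unequal groups do not shift either mean, and they mainly upset Student's test when variances also differ. Ours match. The standard error is 0.8 × √(1/370 + 1/50), about 0.12, giving t near 5 and a 95% confidence interval of roughly 0.36 to 0.84. The imbalance is already accounted for.

Next we follow the tissue through handling. Surgical delay, freezing and extraction can affect RNA integrity, and poly(A) selection then favours the 3′ ends of damaged transcripts. To explain our result, this would need to shift the groups apart by about 50%. That is unlikely to escape our quality and batch checks.

Library preparation does something else: it largely discards strand information in these data. Because our transcript is antisense to UPK1A, sense reads could be misassigned. However, UPK1A is mainly a urothelial gene, and standard gene counting drops reads ambiguous between overlapping exons. Sense RNA would have to supply much of the remaining signal, which is possible but not the likeliest reading. A look at exons unique to UPK1A-AS1, or its splice junctions, would check this cheaply.

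We can therefore explain the result as higher average UPK1A-AS1 expression in hepatocellular carcinoma than in adjacent non-tumour liver. The difference is about 0.75 standard deviations, or 1.5-fold in the geometric mean of TPM + 1, which understates the fold change in TPM itself if expression is low. With one prespecified transcript, we need no multiple-testing correction. The distributions overlap considerably, and this bulk-tissue association does not establish that the RNA drives the cancer.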